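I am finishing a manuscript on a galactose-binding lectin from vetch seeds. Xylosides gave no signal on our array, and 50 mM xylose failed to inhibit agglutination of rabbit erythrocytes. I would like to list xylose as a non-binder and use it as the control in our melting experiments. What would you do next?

Your array presents anomerically tethered sugars, and your inhibition assay watches only the sites that hold erythrocytes. Neither sees a separate pocket burying xylose's anomeric hydroxyl, so xylose might bind as tightly as galactose.

Measure free xylose, galactose and other candidate controls by isothermal titration calorimetry. Subtract sugar-into-buffer heats, and recheck flat traces at another temperature. From each dissociation constant, calculate occupancy, [sugar]/(Kd + [sugar]), at your highest working concentration, and choose a control that leaves its sites nearly empty. Until then, describe the affinity for free xylose as undetermined.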